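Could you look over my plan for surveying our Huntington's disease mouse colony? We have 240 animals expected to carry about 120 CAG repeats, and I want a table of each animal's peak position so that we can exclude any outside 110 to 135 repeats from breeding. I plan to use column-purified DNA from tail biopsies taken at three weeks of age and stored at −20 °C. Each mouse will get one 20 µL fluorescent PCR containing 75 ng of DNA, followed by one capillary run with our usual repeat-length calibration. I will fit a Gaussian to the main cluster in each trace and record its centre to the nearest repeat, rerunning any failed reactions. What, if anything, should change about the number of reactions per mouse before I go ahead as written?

The number of reactions turns on whether a single PCR could misplace the peak by enough to change a breeding decision.

Random sampling of templates is the first candidate. A diploid mouse genome weighs about 6 pg, so 75 ng supplies 75,000/6, or about 12,500 copies of a single-copy expanded allele. Assuming that only 1% amplify and that their lengths have a standard deviation of three repeats, the 125 founding molecules give an uncertainty in the centre of 3/√125, about 0.3 repeat. Tripling that spread gives 9/√125, about 0.8, which is still small beside a window spanning 135 − 110 = 25 repeats. Multiple reactions would matter for detecting rare expansions, but these are not the target.

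Somatic expansion could move the peak away from the inherited length, but tail at three weeks shows little of it. Column purification and frozen storage make inhibition and degradation unlikely, and failures will be rerun anyway.

Polymerase stutter and preferential amplification of shorter molecules can pull a Gaussian centre slightly downward. That bias would recur in every replicate, so averaging would not remove it. The same applies to the anomalous capillary mobility of CAG-rich fragments, which the repeat-length calibration addresses.

Run-to-run variation remains. Assuming it is about one repeat, duplicates would reduce it to 1/√2, about 0.7, at the cost of 240 more reactions. Even with twice that variation, only animals near a cutoff could change category, and a mouse with 135 repeats differs little as a breeder from one with 136.

Nothing should change, and one reaction per mouse with failures rerun is appropriate. Peak positions should be reproducible to about one or two repeats, which is very likely sufficient for this screen.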